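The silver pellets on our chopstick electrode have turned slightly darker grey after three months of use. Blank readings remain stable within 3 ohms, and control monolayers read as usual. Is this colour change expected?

Yes, that's expected. The pellets are silver/silver chloride, which gradually darkens with light and contact with medium. With blanks stable within 3 ohms and controls reading normally, the electrode is fine.

Keep rinsing it with distilled water after use and store it dry and away from light. There's no need to sand or bleach it for colour alone, so save the manufacturer's cleaning procedure for when readings start to drift or jump.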